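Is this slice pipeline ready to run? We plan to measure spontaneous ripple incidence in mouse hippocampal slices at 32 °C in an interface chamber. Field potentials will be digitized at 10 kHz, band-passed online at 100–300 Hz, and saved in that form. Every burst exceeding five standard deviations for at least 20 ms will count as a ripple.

Your short events get their name solely from the filter they pass through. Brevity broadens a spectrum, which lets a large burst centred elsewhere push energy through that filter and acquire the name too.

If your slices produce bursts near 85 Hz, they could swell the ripple count, and your saved files would leave no reliable way to tell. The equivalent error is known in human intracranial EEG, but in slices it needs checking.

Crossing threshold at 100–300 Hz doesn't mean that a burst's frequency is in that range, so change the acquisition first. Save wideband data and detect on a filtered copy. Compute a Stockwell transform of the unfiltered second surrounding each event, and find its peak at the envelope maximum, searching from about 60 to 500 Hz with line noise handled. Report peaks outside 100–300 Hz separately from ripple incidence.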